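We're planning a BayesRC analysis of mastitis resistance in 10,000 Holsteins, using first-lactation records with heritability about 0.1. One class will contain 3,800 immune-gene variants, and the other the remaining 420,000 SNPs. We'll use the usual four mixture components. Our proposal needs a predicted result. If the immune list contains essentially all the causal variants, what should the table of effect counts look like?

The prediction turns on having a short list of weak predictors surrounded by a vast number of correlated alternatives. Data say little about exactly which predictor owns a slight effect. Each alternative may be an unlikely choice, yet together they can be chosen more often than the true source.

For you, the alternatives are ordinary SNPs in long-range linkage disequilibrium with the immune variants, and low heritability makes them harder to tell apart. The immune class would lose mainly its smallest effects. If your proposal predicts an empty remainder, you could end up rejecting a correct hypothesis.

A complete annotation has no single expected table. With 4,000 simulated causal variants, BayesRC may put only a couple of hundred effects outside, or it may put 2,000 to 3,000 there, almost all tiny, while getting the medium and large counts inside roughly right. Your design resembles the severe case, so be prepared for that, but the variation among cattle simulations is unexplained. Thousands of outside effects would be compatible with leakage, with missed loci, or with both.

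Build the prediction from your own animals. Simulate phenotypes on the 10,000 genotypes at heritability 0.1, drawing causal variants only from the immune list, and refit replicates with several chains each. Repeat with increasing fractions drawn from the remainder. Put the resulting tables of mean counts by class and component in the proposal, and commit to reporting every scenario that the real table matches.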